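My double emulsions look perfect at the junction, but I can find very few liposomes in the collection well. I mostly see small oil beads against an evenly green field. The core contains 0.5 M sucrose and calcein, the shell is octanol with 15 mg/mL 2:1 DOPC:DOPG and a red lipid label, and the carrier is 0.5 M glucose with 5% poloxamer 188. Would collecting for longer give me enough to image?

Longer collection will probably just give you more oil. The green field suggests that the cores have spilled, leaving their octanol behind as beads. In glycerol-free mixtures, 5% poloxamer can cause this during dewetting, when the oil pulls away from the bilayer. That concentration works routinely in some labs and destroys nearly every vesicle in others. The difference is unexplained, so verify the diagnosis yourself.

First, prepare a little carrier at 0.1% w/v poloxamer (1 mg/mL), and put 0.02% in the core. This is the change that matters most. Compare it with your present recipe by counting red rings with green interiors.

Next, look for surviving vesicles that still wear oil caps. With one-third DOPG, you may need roughly 35 mg/mL lipid for separation on the chip, so consider switching to 25 mg/mL at two-thirds DOPG. Let droplets about 1.2 times the channel height travel at around 1 mm/s for half a minute. Stubborn caps may come off after a minute at 2,000 × g. These salt-free settings rest on one setup, so treat them as starting values.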